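Counting colonies from washed roots is meant to rank bacteria by how well they colonize a plant. But Bacillus strains that clump form bulky coats which the wash strips away, and they score poorly for their actual growth.

Filtering seawater is meant to collect its microbes for a census. Very small cells pass through even a sterilising membrane, so the census favours larger types. Each preparation selects by a physical trait, and the final measurement inherits that selection.

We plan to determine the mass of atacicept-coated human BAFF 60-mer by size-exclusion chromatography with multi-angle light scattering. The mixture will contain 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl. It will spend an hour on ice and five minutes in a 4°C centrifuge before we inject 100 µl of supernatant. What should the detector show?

The sample is divided before it reaches the instrument. When the components of a mixture divide unequally, the readout describes only those that were carried forward. The centrifuge acts as the wash or membrane did, and the coated particles correspond to the clumps or tiny cells. Here the loss is nearly total. Expect a large free-receptor peak and little or nothing ahead of it, which could be misread as proof that the complex exists only as an insoluble network.

Neither comparison predicts the useful part: this complex precipitates on ice, by an unknown mechanism, and redissolves at room temperature. Save the pellet, and test the supernatant for BAFF before discarding it. Dissolve the pellet in the same buffer at room temperature, and use that temperature for any clarifying spin and the whole run. An early peak should then appear. Since aggregates can also elute there, compare negative-stain images with BAFF alone before assigning its mass to single particles.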